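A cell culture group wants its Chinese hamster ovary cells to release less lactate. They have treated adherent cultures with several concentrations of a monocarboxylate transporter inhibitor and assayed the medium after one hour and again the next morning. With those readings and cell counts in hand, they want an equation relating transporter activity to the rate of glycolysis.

Compare sustained output with measured permeability, and record intracellular pH (pHi) alongside both. The reason follows from mass balance.

Each lactate leaves with a proton, giving efflux

J = P([H⁺]in[lactate]in − [H⁺]out[lactate]out).

Reducing permeability P initially lowers J. Production then exceeds efflux, so lactate accumulates until they match. With negligible external lactate and constant pHi, doubling internal lactate offsets halving P. Lasting output therefore falls only if production slows, as it can through lactate inhibition or slight acidification from the drug or medium.

To isolate P, eliminate the external term. After five minutes in 30 mM lactate, rapidly wash dye-loaded cells into lactate-free solution, with inhibitor throughout. Proton loss equals separately determined intrinsic buffering capacity, β, times the pHi rise, so initially

P = β(dpHi/dt)/([H⁺]in × 30 mM × 10^(pHi − loading pH)).

Take post-lag output slopes over about 16 hours in well-buffered medium. Constant flux despite reduced P indicates compensation, whereas proportional decreases at steady pHi support export limitation. Laboratories report differing outcomes, so establish which applies to these hamster cells.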